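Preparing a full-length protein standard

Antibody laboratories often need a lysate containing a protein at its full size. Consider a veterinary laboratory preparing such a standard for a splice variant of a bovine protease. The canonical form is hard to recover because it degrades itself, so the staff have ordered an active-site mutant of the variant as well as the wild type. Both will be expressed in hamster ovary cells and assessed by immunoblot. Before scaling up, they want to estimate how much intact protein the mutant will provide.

The gain depends on who does the cutting in the production cells. Inactivation protects a protease from itself, but gives no protection from the host's enzymes. Where autolysis dominates, as in muscle calpain-3, the mutant should accumulate largely intact. Elsewhere the gain may be negligible. In melanoma cells, the hMp84 variant of that same calpain yields about as much full-length protein as its mutant, with similar fragments, although the mutant largely spares the cells and the wild type does not. This picture rests on limited blotting, with host cleavage inferred, and it cannot predict the bovine variant. A small pilot can.

First, find out whether an inactive version of this exact variant has been examined in the intended host. If it has not, budget for both a large improvement and none at all.

Second, transfect empty vector, wild type and mutant side by side, and sample them together on each of three days. Process floating cells apart from the monolayer. Otherwise, detachment of cells carrying active enzyme can be mistaken for self-destruction of the protein.

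Third, lyse a duplicate of each culture directly in denaturing buffer. Fragments found only with the gentler extraction were made after lysis and call for better handling.

Fourth, measure the bands within the detector's linear range, and calculate cleaved fraction = fragments / (fragments + full length). If fragments vanish in the mutant, they depended on the construct's activity, and the mutation solves the problem. If the fraction falls partway, both routes probably operate. If it stays the same, host proteases are the likely cause, and remaking the mutant will not produce a cleaner standard.

Fifth, test both preparations against a substrate before labeling either active or inactive. A fragmented mutant can be entirely inactive, and it may still be the better construct for production if the cells tolerate it more readily.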